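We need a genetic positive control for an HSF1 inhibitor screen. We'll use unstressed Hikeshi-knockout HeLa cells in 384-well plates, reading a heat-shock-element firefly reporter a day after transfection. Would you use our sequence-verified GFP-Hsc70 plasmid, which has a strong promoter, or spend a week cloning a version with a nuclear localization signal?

Your control works only if the inhibitor travels to its target, and promoter strength says nothing about that. A protein detained elsewhere looks inactive even when plentiful. People trying to pull DAAM1 to the plasma membrane with a chemical dimerizer encounter this: little arrives, probably because actin filaments hold on to it, and its activity there goes unseen.

Your Hsc70 would be detained for a different reason, the loss of its nuclear carrier Hikeshi, but it would equally miss its target, since HSF1 is mostly nuclear. Worse, in this background the untargeted protein pushes the signal up. Firefly luciferase is a cytoplasmic Hsc70 client, so stabilization is a plausible, unproven explanation. With your positive control running backwards, you might discard a sound assay.

Spend the week. Extra expression cannot substitute for Hikeshi, whereas a classical nuclear localization signal gives strong, dose-dependent suppression. Confirm that the GFP is nuclear, titrate the plasmid, and compare each dose with wells expressing the same luciferase from a constitutive promoter. For the screen, pick a dose that lowers both the normalized signal and HSPH1 or DNAJB1 mRNA.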